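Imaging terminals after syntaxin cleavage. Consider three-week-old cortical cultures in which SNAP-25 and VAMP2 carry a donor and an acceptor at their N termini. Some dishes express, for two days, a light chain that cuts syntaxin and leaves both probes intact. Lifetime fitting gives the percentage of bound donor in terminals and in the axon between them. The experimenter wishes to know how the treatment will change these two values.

The two values behave differently. Between terminals, binding falls almost to background, because that signal comes from cis complexes left by fusion. Within terminals, roughly 14–15% persists. Expecting zero overlooks the fact that two SNAREs can stay together without the third, probably in binary complexes that the active zone promotes.

To predict the remainder for a given preparation, subtract the adjacent shaft value from the terminal value in untreated dishes with comparable acceptor expression. Silenced terminals should reach about this level or slightly more. They remain hotspots and cannot serve as a zero-binding control.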